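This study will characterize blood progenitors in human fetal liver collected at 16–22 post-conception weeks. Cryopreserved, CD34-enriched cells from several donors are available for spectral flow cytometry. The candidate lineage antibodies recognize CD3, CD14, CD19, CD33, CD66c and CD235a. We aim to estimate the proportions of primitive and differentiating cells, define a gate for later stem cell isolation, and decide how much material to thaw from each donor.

Map CD66c and CD33 against stem cell markers before using either to exclude cells or assign commitment. Both are broadly expressed on fetal liver CD34+ cells at this age, possibly on a majority. Treating CD66c as a small granulocyte tail, as postnatal marrow suggests, can inflate myeloid estimates, overpredict negative cell yields and discard stem cells.

1. The pilot will give every lineage antibody its own channel, since pooling conceals which one removes which cells. It will include CD34, CD38, CD45RA, CD90 and CD49f, plus CD201 and GPI-80 if space allows.
2. We will block Fc receptors and set thresholds with fetal fluorescence-minus-one controls, because the main fetal peak may itself be positive. Adult blood mononuclear cells will provide an intensity reference. Doubtful staining will prompt checks of titration, unmixing and a second clone.
3. Intensities will be transformed as asinh(x/cofactor), with a cofactor that keeps background in one peak. Equal numbers of live singlets per sample will enter a shared UMAP, and we will check that fetal clusters contain multiple donors.
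4. Each lineage marker will be overlaid on CD34+CD38−CD45RA− cells, especially where stem cell markers coincide. We will confirm overlap on conventional plots for each donor, reporting both intensity and percentage for continuous staining.
5. The deciding quantity will be the number of phenotypic stem cells each gate excludes, divided by their number before exclusion. CD66c and CD33 will stay out of all depletion cocktails, including purchased ones, unless this fraction is negligible.
6. Starting cells will equal desired events / (gate frequency × viability × CD34 purity × recovery). We will use the smallest pilot gate, which may be the double-negative one, and measure its frequency directly because the markers may be correlated.

Existing evidence is qualitative and supplies no reference percentages. Any claim about commitment or engraftment will require sorting and functional testing.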